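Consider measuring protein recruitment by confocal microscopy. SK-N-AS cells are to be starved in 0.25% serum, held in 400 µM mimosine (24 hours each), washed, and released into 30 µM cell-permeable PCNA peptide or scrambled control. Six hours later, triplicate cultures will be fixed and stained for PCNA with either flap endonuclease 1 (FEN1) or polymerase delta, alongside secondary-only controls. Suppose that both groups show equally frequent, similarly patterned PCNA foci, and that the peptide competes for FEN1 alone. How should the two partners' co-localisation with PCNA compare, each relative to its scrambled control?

PCNA is a ring that encircles DNA and provides docking sites for replication enzymes, including polymerase delta, which extends Okazaki fragments, and FEN1, which trims their flaps. Working forks cluster into nuclear foci, so a recruited partner stains in the same spots as PCNA. Starvation and mimosine gather the cells near the start of S phase, and six hours after release many should be replicating. A peptide that blocks one partner's binding should deplete that partner from the foci without necessarily removing PCNA itself.

Could the peptide instead lower co-localisation simply by delaying S phase? That would require the treated cells to have fewer foci, or foci typical of an earlier stage. Here both frequency and pattern match, and both groups went through the same synchronisation, so a difference in timing is not a plausible explanation.

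FEN1 co-localisation with PCNA should therefore fall relative to its scrambled control, while polymerase delta co-localisation should stay about the same as in its control. In merged images, peptide-treated nuclei should retain their PCNA foci but show less FEN1 concentrated in them, with more of it spread through the nucleoplasm. Some overlap will probably remain, because competition is rarely complete and FEN1 also binds DNA. Polymerase delta should still coincide with the foci. Expressed as peptide divided by scrambled control, the co-localisation score should be below one for FEN1 and close to one for polymerase delta.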